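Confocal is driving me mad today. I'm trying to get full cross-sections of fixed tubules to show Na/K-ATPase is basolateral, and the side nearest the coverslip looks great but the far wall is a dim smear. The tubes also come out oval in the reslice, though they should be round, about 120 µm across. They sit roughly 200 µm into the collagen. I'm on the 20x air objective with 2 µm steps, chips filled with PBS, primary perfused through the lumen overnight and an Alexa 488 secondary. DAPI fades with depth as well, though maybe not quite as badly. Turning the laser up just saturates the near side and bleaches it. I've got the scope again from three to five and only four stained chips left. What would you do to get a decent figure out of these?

I'd switch to a 20x or 25x water immersion objective with at least 0.5 mm working distance. Imaging from air into PBS causes spherical aberration that worsens with depth, and it squashes z by about 1.33, so your 120 µm tube should look roughly 90 µm tall. Scattering by collagen and cells adds to the fading. Since DAPI fades too and the antibody went through the lumen, staining is unlikely to be the problem.

You may not need the far wall, though. Take a single XY plane through the tube's widest point, where both side walls are cut from apex to base. That shows basolateral staining at your best resolution and should work even with the air lens. Get this on every chip first, at about 0.3 µm pixels, a 1 Airy unit pinhole and 2 to 4 line averages.

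Then try full stacks with 1 µm steps, setting up on a stretch you won't publish. Adjust the correction collar at mid-tube, if there is one, and use z compensation to ramp laser power, setting it just below saturation at the near wall, middle and far wall. Scan from deep to shallow to catch the weakest signal before it bleaches. If you're stuck with air, open the pinhole to 1.5 Airy units and multiply the z spacing by 1.33 in Fiji, unless the software already corrects it. Averaging five to ten adjacent reslices will clean up the ring. Mention the ramp and rescaling in the legend. If the tube is still oval after correction, it may really be flattened.

Should the far wall stay smeared, clear one chip overnight in graded glycerol up to 80% and rebook with a glycerol or silicone objective that reaches deep enough. Check it for gel shrinkage before committing the others. For today, the midplane image with a magnified inset and an apical-to-basal intensity profile would make a convincing figure, with the reslice as support.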